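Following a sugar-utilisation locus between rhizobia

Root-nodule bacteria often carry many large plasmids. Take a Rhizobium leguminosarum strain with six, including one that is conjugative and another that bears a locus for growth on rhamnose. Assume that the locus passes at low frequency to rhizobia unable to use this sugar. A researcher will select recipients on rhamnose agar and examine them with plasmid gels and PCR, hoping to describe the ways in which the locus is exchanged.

A cross with one standard recipient reveals what can be recovered in that strain, which may be only part of what the donor can deliver. Changing the recipient can change the main product. This is established for plate matings of a single Salmonella donor, and experience differs among laboratories, so it has to be checked afresh for rhizobia. Recipients may admit or maintain different products, but that explanation is unproven.

The essential measure is to cross every independent donor culture with several recipients. Four matings for each recipient is a practical number. Giving each recipient its own culture would defeat the purpose, since an early rearrangement in one flask could then pass for a strain's preference.

Sample colonies throughout the crosses, determine plasmid sizes, and amplify the locus and each replicon. Enter the results in a grid with cultures as rows and recipients as columns.

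To identify the products, introduce representatives by transformation into a suitable plasmid-free laboratory host, where their size permits, and compare restriction patterns with each parental plasmid. Cross them onward into both a common recipient and the one they were found in, as entry may be efficient in just one. Look for a steep rise in transfer among products joined to the conjugative plasmid.

Finding the rhamnose plasmid by itself does not show that it moved unaided. In the same laboratory host, compare the original plasmid alone, with the candidate helper, and with a helper unable to transfer. Dependence is shown if only the functional helper allows movement. Products that move far better than the two unjoined plasmids suggest that an uncommon rearrangement precedes efficient conjugation.

Finally, read the grid. Differences between rows call for additional independent crosses. A uniform grid supports a conclusion about those strains alone. Where columns differ, continue with several recipients and give each its own account, making no claim that the proportions hold in soil.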